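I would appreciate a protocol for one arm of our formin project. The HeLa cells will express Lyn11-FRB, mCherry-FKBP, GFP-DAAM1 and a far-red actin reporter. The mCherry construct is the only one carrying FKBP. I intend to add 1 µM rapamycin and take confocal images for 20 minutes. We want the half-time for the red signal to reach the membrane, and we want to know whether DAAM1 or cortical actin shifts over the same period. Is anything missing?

Your plan is right as it stands, with rapamycin alone. Recruitment becomes difficult in these cells when DAAM1 itself is the FKBP-tagged cargo. The intact actin network then keeps it largely in place, and a latrunculin A pulse is used to get it to the anchor. Your FKBP is on mCherry alone, and free FKBP reaches Lyn11-FRB within minutes in HeLa cells with actin intact. Depolymerizing actin would only disrupt the cortex you want to observe.

1. Choose healthy cells with all three fluorescent signals visible and unsaturated. Use singly labeled cells to check for bleed-through, so that a bright red rim cannot masquerade as a change in another channel.

2. Keep the dish at 37 °C and focus on a plane where the edge is well separated from the interior. Record a few minutes of baseline.

3. Add rapamycin in warm medium to a final concentration of 1 µM, mix gently, and note the time. Image mCherry every five to ten seconds at first to resolve the rise. The other channels can be sampled less often over the full 20 minutes.

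4. Treat a matching dish with the same amount of solvent and image it identically. This captures bleaching and any disturbance from pipetting.

5. Subtract the background and calculate the ratio of edge to cytoplasmic intensity for each channel in each cell. For mCherry, take the half-time as the time from addition until that ratio is midway between its baseline and its plateau.

6. Repeat with independent transfections, and summarize the cells within each transfection before comparing treatments.

Report the mCherry half-time together with the DAAM1 and actin changes relative to solvent, all from cells whose actin you have left intact.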